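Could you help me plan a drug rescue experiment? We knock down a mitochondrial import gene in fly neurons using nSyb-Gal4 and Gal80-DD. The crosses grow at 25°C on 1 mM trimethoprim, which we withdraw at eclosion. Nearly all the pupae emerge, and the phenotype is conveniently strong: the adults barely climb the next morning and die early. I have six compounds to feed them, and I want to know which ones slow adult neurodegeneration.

Your flies are already impaired on their first morning, which suggests that the RNAi was active during development. At 25°C, trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4, and damaged animals can still emerge. A compound that protects adult neurons could fail your screen simply because it arrives too late. Fix the rearing temperature first.

1. Vortex solid trimethoprim into molten food at 50°C to 1 mM (0.29 g/L). Keep it covered at 4°C and use it within a week.
2. Set knockdown and control-RNAi crosses on this food at 18°C, and leave the progeny there through pupation, about three weeks. Cooling probably brings Gal4 activity down to a level the repressor can contain. You need both the cold and the drug.
3. At eclosion, move adults to trimethoprim-free food at 25°C.
4. Test climbing on day 1 and then weekly, with at least five cohorts of 10–15 males per genotype. Look for a normal start followed by decline.
5. Score a mitochondrial defect caused by your RNAi in larvae reared at both temperatures, with and without trimethoprim, and then in day-1 and older adults. This can reveal leak that a reporter misses. Whole-head qPCR cannot exclude leak, because other tissues dilute the neuronal change.
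6. Immunostain a reporter on days 1 and 7 to confirm induction.

Once day-1 flies match controls and show little cellular damage, assign fresh cohorts to each compound or vehicle at eclosion and compare their rates of decline. Allow weeks, since the phenotype will probably develop more slowly than it does now.

Support for this schedule is limited to one driver and RNAi line, so run these checks before committing your compounds. Mild early changes may persist, and you should report developmental knockdown as strongly reduced rather than absent.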